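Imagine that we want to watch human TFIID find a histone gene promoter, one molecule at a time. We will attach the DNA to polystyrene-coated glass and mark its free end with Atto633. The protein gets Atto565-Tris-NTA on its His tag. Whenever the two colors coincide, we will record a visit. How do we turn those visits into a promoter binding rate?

Most of you would subtract the visits to bare surface and stop there. But Atto633 itself appears to attract TFIID labeled this way. Bare surface has no Atto633, and a visit to the dye looks just like a visit to the promoter, however well you align the images.

So we design a unique restriction site into the dye-bearing primer and tether the DNA by its other end. We record where each molecule is, cut off the dye, and rinse. Then we add TFIID and count visits to the places we recorded.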